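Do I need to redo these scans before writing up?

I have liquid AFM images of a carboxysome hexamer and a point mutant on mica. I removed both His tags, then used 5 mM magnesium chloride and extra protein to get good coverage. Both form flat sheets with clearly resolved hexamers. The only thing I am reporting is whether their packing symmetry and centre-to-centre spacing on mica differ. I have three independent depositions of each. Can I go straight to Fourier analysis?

Yes, use the scans you have. Your preparation would be a problem if you were asking whether the sheets curve. Direct adsorption can hide bending, and you would then keep the His tag as a flexible anchor at about pH 6.5 without magnesium. You are measuring only packing on mica, for which firmly attached, well-resolved sheets are suitable. Curved, tethered patches might not even show individual subunits.

Confirm the lateral calibration, level each frame, and crop regions containing a single lattice orientation. Take the Fourier transform of each and inspect the first-order spots. Six equally distant spots at 60-degree intervals indicate hexagonal packing. Their spatial frequency q, in cycles per nanometre, gives the centre-to-centre spacing as a = 2 / (√3 × q).

Compare opposite slow-scan directions to catch drift, and avoid averaging frames taken minutes apart, since the sheets remodel. Calculate one mean per deposition, then report the difference between proteins with its uncertainty, treating depositions as the replicates. Include the adsorption conditions in your methods.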